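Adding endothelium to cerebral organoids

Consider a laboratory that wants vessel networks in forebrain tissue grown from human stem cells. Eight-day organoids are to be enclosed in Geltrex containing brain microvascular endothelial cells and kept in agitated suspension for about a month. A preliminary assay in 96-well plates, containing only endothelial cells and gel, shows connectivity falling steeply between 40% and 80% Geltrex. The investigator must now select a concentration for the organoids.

Begin with 80% Geltrex, despite its poor showing in the wells. The droplet serves as a transient delivery vehicle. Matrix degradation and tissue expansion bring the endothelial cells to the organoid surface, where networks assemble before growing inward. A plate assay omits this process, and it also omits mechanical stress. At 60%, networks branch more, but droplets rupture easily when collected or shaken. At 95%, vessels tend to be broad, sparse and discontinuous.

Each organoid receives 20 µL of chilled gel mixed with 5 µL of cells at 10 million per mL. After setting for 30 minutes at 37°C, droplets are cultured in seven parts organoid medium and one part endothelial medium containing a final 50 ng/mL VEGF. Three static days of expansion precede maturation at approximately 85 rpm.

These thresholds rest on limited evidence and may vary by lot. They are checked by embedding organoids at adjacent concentrations, with cell density constant, and assessing droplet integrity, CD31-positive networks and ingrowth. Further dilution is justified only when networks are insufficient and softer droplets survive.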